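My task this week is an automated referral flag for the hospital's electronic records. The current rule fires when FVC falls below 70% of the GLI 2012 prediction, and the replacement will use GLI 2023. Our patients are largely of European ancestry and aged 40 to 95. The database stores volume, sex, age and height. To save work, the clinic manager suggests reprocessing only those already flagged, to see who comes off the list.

That shortcut works only if nobody's predicted volume goes up. Can I promise that? I cannot, because a pooled refit is free to run outside the group curves. With ancestry weights that ignore age, the heavy European share among the oldest reference subjects can be fitted as if lungs shrank more slowly. That explanation is unconfirmed, but I can verify the crossing directly from the equations. For typical heights, the 2023 FVC is higher than even the 2012 European value from around 78 in women and 91 in men. Those patients' percentages will fall, and the shortcut would miss any new flags among them.

So I will process everybody. For each record I will compute R = old prediction / new prediction, multiply the stored percentage by R, and reapply the cutoff. I will tabulate additions and removals by sex, age and height, watching tall elderly women especially.

I will also run GLI 2012 Other, which leaves the age trajectory intact, and show the clinicians where it disagrees. These calculations cannot tell us which list better identifies disease.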